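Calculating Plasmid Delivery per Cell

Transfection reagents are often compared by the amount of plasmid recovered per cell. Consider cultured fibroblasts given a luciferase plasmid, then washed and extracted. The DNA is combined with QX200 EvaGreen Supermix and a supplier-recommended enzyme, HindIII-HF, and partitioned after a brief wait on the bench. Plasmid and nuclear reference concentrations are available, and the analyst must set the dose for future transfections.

Dose calculations should wait until linearization is confirmed. At room temperature in this supermix, HindIII-HF can leave most plasmid supercoiled, and poor amplification may then understate delivery. Because support for this effect is limited, verify it locally. Incubate about 140 ng of purified plasmid with 5.5 U of enzyme in 22 µL of 1× supermix for 15 minutes, both at room temperature and at 37 °C. Run a gel with uncut and buffer-digested controls. Repeat the measurement using the condition that yields linear plasmid, usually 37 °C before partitioning, and base the dose on those counts.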